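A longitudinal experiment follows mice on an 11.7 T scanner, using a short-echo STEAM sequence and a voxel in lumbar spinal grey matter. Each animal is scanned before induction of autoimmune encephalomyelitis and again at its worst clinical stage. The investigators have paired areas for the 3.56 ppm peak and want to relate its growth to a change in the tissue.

Signal scales with concentration and proton count. Glycine's two-proton singlet overlaps myo-inositol within the cord's linewidth, so, neglecting relaxation, area is proportional to 2G + kM. Here G and M are their concentrations, and k is myo-inositol's effective proton contribution.

One area cannot determine two unknowns. Myo-inositol's 4.06 ppm resonance supplies another constraint, so fit both metabolites out to 4.2 ppm with a STEAM-matched basis. If M's Cramér-Rao bounds mostly exceed 15%, its change remains undetermined.

Because glycine appears to dominate in this tissue, growth more plausibly reflects G and cannot establish gliosis.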